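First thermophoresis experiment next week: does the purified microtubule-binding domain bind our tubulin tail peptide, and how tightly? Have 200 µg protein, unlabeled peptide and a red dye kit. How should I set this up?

Label the protein, hold it at about 20 nM and titrate the unlabeled peptide. Your 200 µg is plenty.

1. Assuming an NHS dye, exchange the protein into amine-free buffer and label 100 µL at 10 µM with threefold excess dye for 30 minutes in the dark. Remove free dye and aim for 0.5 to 1 dye per protein.
2. Use 20 mM HEPES, pH 7.4, 50 mM KCl and 0.05% Tween 20, since tail binding is largely electrostatic and weakens with salt. A lone tail lacks the avidity of a microtubule and may need even less salt, so also prepare a version with 5 mM KCl.
3. Dissolve the peptide at about 2 mM in the assay buffer and recheck the pH, because acidic peptides and residual TFA can create false binding curves.
4. Spin the protein, then pretest it in both buffers with and without peptide for steady fluorescence, sticking and aggregation. Use coated capillaries if it sticks. If only 5 mM gives binding, titrate there with desalted stocks.
5. Make 16 twofold peptide dilutions, mix each equally with 40 nM protein and wait 15 minutes. Measure at 25 °C and medium MST power.
6. Fit the Kd from three independent titrations. Micromolar affinity is likely, and you need a plateau for a reliable value. Report the buffer, since a low-salt Kd can overstate physiological affinity.

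Include an unrelated acidic peptide to test specificity, especially at low salt. If you see no binding, the dye may be blocking essential lysines, so try His-tag or cysteine labeling with the reserved protein. Also check whether your domain needs a free C-terminal tyrosine or glutamylation on the peptide.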